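A normal-sized PCR band seems to say that a fly gene is unharmed after a transposon has been excised. Yet the line can lack detectable protein, possibly through a tiny regulatory lesion some distance away. Screening by band size discards a mutant that antibody staining would find.

Likewise, fishing trips are often separated wherever a vessel reports from inside a port. Transmitters can fall silent there, so real visits vanish and trips merge. Travel times and landing receipts help recover them. Both rules demand a sign that some true cases never give.

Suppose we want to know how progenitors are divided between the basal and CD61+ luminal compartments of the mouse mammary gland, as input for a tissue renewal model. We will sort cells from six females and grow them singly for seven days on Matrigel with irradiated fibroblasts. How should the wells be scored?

Counting organoids would demand just such a sign.

| Case | Required sign | Overlooked | Independent evidence |
|---|---|---|---|
| Flies | Altered band | Subtle mutant | Staining |
| Vessels | In-port position | Silent visit | Receipt |
| Wells | Visible structure | Small clone | Secondary colonies |

Luminal clones tend to be small, so inspection roughly halves their progenitor frequency. The model would assign too large a share to basal cells.

Unlike a port call, a hidden clone leaves no receipt, so you must generate the evidence. Dissociate each well on day 7, however empty it looks, and replate it in a colony assay. Plate small or invisible clones whole and dilute large ones. Count epithelial colonies 6–7 days later. Give the model two separate inputs, both labelled as measured after culture: positive wells divided by assayed wells, and output per clone, calculated as colonies divided by the fraction plated.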